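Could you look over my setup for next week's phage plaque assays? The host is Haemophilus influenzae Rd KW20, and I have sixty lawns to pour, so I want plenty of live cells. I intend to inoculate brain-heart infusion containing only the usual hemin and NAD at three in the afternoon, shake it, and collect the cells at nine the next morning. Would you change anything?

A morning viable count reflects how many cells grew and how many of those survived the night. Your strain acidifies this broth, and at your 18-hour harvest a pH 9.0 start gives roughly four times the live cells of a pH 7.5 start. The added base probably helps by offsetting acidic waste.

Bring the broth to pH 9.0 with NaOH, filter-sterilize it, and add hemin and NAD just before inoculating. Measure yield by plating, since turbidity includes dead cells. Provided your plaques form normally, grow the host from pH 9.0.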